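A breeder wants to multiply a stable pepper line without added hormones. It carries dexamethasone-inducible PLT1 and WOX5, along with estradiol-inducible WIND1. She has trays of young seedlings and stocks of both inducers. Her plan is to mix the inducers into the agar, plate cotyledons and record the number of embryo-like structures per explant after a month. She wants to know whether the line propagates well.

**Why might her count mislead her?**

It rewards structures that may never mature. In stable PLT1/WOX5 tomato, dexamethasone agar covers explants with globules that fail to develop cotyledons. Inducing a small patch yields fewer embryos, but they can become whole plants. Pepper also regenerates after local induction.

**How should she deliver the inducer?**

She should drip 10 µl portions of sterile 1.6% alginate into excess 1% calcium chloride. The resulting beads need over an hour in liquid Murashige and Skoog medium, then a second soak with 10 µM dexamethasone. Each goes on the upper face of a cotyledon lying on agar without hormones or dexamethasone. She should also co-induce WIND1 with 1 µM estradiol, since pepper's response without it is not established.

**What would show that the line propagates well?**

She should count cotyledonary embryos and rooted plants per explant, growing the embryos on without inducer. Embryos take two to four weeks, and rooted plants up to about eleven. The evidence is qualitative, so she should include solvent-only beads and a few of her original plates.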